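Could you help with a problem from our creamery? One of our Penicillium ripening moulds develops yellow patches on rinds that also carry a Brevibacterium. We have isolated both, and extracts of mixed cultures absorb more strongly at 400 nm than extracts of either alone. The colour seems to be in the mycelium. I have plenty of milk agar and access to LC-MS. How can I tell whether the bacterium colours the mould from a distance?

The natural first move is to put both on milk agar, but that risks a false negative. A well-fed mould grows densely, which can hide induction, possibly by leaving too little signal per cell. Even minimal medium can do this. Aim for sparse hyphae spreading away from a small food supply.

1. Make the bulk agar with no carbon or nitrogen source, and therefore no milk. Use 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.
2. Remove two 15 mm discs from each plate, at a range of separations. Fill one hole with minimal agar containing 1% glucose, 10 mM nitrate and whatever else your mould requires. Fill the other with the bacterium's usual agar.
3. Put 1 µL of mould spores at 5 × 10⁶/mL on the first plug and 1 µL of dense bacterial suspension on the second. Prepare plates of each organism alone too.
4. Incubate at a temperature that suits both, allowing a week initially. Look for yellow in thin growth facing the bacterium before they touch. If it is faint, reduce the mould's density before giving up.
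5. Exclude unseen contact by substituting 10 µL of sterile-filtered supernatant from a week-old bacterial culture on a small plate. Expect a paler response.
6. Cut a grid of 1 cm squares across both colonies and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20), checking that this dissolves your pigment. Compare absorbance with LC-MS, particularly since Brevibacterium can make pigment of its own.

This approach has only qualitative support, from an Aspergillus and Streptomyces pairing. Your mould-only plates must therefore show that it can spread from the plug without starvation turning it yellow. A positive result would show action at a distance on agar, leaving open what happens on a rind.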